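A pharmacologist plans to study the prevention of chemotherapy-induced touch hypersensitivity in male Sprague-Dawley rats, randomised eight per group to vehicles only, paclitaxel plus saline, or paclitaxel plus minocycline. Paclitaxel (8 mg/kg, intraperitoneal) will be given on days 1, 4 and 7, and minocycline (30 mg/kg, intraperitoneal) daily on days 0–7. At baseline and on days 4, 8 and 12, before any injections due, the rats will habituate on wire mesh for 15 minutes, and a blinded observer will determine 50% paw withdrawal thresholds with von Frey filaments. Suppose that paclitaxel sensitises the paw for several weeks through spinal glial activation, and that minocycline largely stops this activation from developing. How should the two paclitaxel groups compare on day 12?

The timing is what I'd check first. Minocycline starts a day before paclitaxel and covers all three injections, so it is present while glial activation would be developing.

Could it raise thresholds simply through sedation or analgesia? That might contribute on days 4 and 8, about a day after a dose. By day 12, though, five days have passed, and its half-life in rats is a matter of hours. To mimic protection, a direct effect would have to remain large long after the drug had essentially cleared, which I find unlikely.

Could sensitisation emerge once minocycline stops? Some paclitaxel lingers in nervous tissue, so a partial late rise in sensitivity is possible. But erasing the difference would require nearly full activation within five days without further paclitaxel, and the premise is that its development has largely been prevented.

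I therefore expect the paclitaxel plus minocycline rats to have clearly higher 50% withdrawal thresholds on day 12 than the paclitaxel plus saline rats. The saline group should still be hypersensitive, while the minocycline group should sit near, or slightly below, its baseline and the vehicle controls. I would read that difference as prevention of hypersensitivity through day 12.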